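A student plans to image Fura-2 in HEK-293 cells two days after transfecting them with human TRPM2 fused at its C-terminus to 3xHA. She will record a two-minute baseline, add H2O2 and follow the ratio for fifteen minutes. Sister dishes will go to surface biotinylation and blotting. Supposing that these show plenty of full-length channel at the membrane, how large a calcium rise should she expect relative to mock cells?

Start from what produces the signal. Channel-mediated calcium entry depends on the current, I = N × Po × i, where N counts surface channels, Po is their open probability and i is the current through one open channel. Biotinylation reports on N alone. A strong band therefore predicts a large rise only if the channels work.

With this construct, that condition fails. C-terminal 3xHA leaves human TRPM2 full-sized and at the surface, yet nearly abolishes its H2O2 response. She should expect traces close to mock. ADP-ribose currents are small too, probably also owing to the tag.

The lost peroxide response is mainly due to the second and third repeats, so the remedy follows: place a stop codon directly after the first. This keeps an epitope and largely restores the response.

Since recovery need not be complete, the reference must be untagged TRPM2. She should transfect single-HA, untagged and mock cells together, compare their responses to 10 mM H2O2, and compare current densities at identical ADP-ribose and pipette calcium concentrations.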